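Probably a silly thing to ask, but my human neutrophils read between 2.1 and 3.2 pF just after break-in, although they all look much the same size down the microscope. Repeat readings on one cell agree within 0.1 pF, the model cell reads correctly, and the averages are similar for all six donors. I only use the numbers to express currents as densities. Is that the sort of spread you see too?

That is a normal spread for human neutrophils, which typically measure around 2–3 pF. Your repeat readings, model cell check and agreement across donors all suggest that you are measuring real differences between cells.

They can easily look alike because capacitance follows membrane area, which scales with diameter squared. Your whole range corresponds to only about 10% either side of the middle diameter, or less than a micrometre each way. Neutrophils also carry surface folds that add membrane without making them look bigger.

Carry on dividing each cell's current by its own capacitance. An uncertainty of 0.1 pF contributes only 3–5%, usually much less than the biological variation in current. A few routine habits will keep the densities comparable:

- Cancel pipette capacitance in the cell-attached configuration and keep the bath level steady, since small residuals matter in cells this size.
- Use the reading taken just after break-in, as you do now, because granule fusion during stimulation can add membrane.
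- Report the mean capacitance and standard deviation for each group, so readers can see whether cell size contributes to any difference in density.

There is no reason to exclude cells at either end of that range or to repeat any recordings.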